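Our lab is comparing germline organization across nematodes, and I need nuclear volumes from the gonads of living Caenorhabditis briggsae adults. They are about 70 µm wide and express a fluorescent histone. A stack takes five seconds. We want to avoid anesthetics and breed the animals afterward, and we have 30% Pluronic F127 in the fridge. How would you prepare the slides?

Sharp stacks of adult worms depend on friction against the glass as well as the gel's resistance. In five seconds, adult C. elegans move roughly 120 µm in gel alone, 25 µm with 40 µm spacers, and 1–2 µm when flattened to half their diameter or slightly less, which they tolerate briefly.

Add 30 µm polystyrene beads to your cold gel and seat the coverslip on them before it sets. Finish imaging within ten minutes.

Labs report mixed success, and C. briggsae is an extrapolation, so check landmark movement and recovery first.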